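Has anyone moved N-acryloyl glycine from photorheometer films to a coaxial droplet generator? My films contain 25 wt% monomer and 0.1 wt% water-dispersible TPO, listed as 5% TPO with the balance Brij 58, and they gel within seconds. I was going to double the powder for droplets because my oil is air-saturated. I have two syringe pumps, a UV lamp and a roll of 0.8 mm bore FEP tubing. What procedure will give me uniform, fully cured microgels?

The words "balance Brij 58" mean that your initiator is 95% surfactant. It lowers the interfacial tension γ, raising both the outer capillary number, μU/γ, and the inner Weber number, ρU²d/γ (μ is viscosity, U velocity, ρ density and d nozzle diameter). Both changes favour jetting. Your present loading can already wreck uniformity, however good the films look, and you probably need about a hundredth of it. An oxygen balance makes that seem hopeless, but concentrated monomer can still cure well with a long exposure.

1. Stay at 25 wt% monomer and work near pH 3 without calcium. Higher pH slows gelation, and calcium encourages satellite drops.

2. Repeat your photorheology with successive tenfold cuts in powder, and pick the lowest level that gels reliably. The default is 0.001 wt% of whole powder. To prepare it, disperse 10 mg in 10 g water, then use 20 mg of this in 2 g of aqueous phase.

3. Allow about 20 minutes under UV, and at least ten times the new film gel time. Illuminated volume equals total flow times exposure, so 3.6 mL/h needs 1.2 mL, or about 2.4 m of your tubing.

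4. Try 60 µL/h aqueous and 2400–3600 µL/h oil, adjusting until drops detach regularly. Faster oil can widen the distribution.

5. Image about 100 particles in oil and aim for a diameter CV below 10%. Check the loss of vinyl bands by FTIR.

6. If you find debris or cloudiness, increase exposure before touching the powder. Tiny, variable particles call for less powder or lower flow. Fused particles suggest that drops merged before gelling.

These settings rest on one device without added crosslinker, and the surfactant explanation is inferred. The cutoff between 0.001 and 0.1 wt% is unknown. If a weak lamp or heavy oxygen ingress forces you upward, remeasure the sizes after each increase.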